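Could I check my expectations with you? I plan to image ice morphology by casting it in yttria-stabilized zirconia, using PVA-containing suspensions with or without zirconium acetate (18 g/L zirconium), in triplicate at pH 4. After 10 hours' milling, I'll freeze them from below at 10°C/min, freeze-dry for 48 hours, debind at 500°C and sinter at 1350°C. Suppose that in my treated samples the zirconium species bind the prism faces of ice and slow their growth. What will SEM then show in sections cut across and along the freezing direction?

I start from what freeze casting was developed on: aqueous suspensions of fine, insoluble ceramic powders. It needs particles that stay dispersed, are pushed aside by ice and pack tightly enough to survive drying. Zirconia normally meets those needs at pH 4. Some yttrium may leach during milling, but hardly enough to reshape the ice.

I wonder about PVA, since it also binds ice. It would have to facet the crystals by itself to erase the contrast, yet as a binder it usually leaves lamellar or dendritic pores, and it is present in both groups. Could firing erase the facets? I expect roughly 20% linear shrinkage and slight corner rounding, but pores several micrometres wide should keep their shape among submicron grains.

So, if prism faces grow slowly, they will persist as the crystals' sides, favouring hexagonal columns with their c-axes along the temperature gradient. Across the freezing direction, I expect a honeycomb of faceted, roughly hexagonal pores. Along it, I expect long, parallel channels with smooth, flat walls and few side branches. Controls should show elongated slots in cross-section and lamellae with dendritic ridges lengthwise. I would compare sections at matching heights, above the disordered bottom layer.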